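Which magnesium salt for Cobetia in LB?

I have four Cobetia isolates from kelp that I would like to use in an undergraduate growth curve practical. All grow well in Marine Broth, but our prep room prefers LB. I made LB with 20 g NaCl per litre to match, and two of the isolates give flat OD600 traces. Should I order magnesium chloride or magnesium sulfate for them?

Best answer: Try LB with 80 g total NaCl per litre before ordering either. In the related genus Halomonas, the salt requirement shifts with the base medium, and extra NaCl alone rescues most low-salt strains that fail in matched LB. Your flat traces therefore do not demonstrate magnesium deficiency.

This is not established for Cobetia, so check by running 8% and 2% LB side by side, with Marine Broth as a viability control. Give frozen inocula 14 days, and passage anything that grows in the same medium again. Blame magnesium only if adding it restores growth.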